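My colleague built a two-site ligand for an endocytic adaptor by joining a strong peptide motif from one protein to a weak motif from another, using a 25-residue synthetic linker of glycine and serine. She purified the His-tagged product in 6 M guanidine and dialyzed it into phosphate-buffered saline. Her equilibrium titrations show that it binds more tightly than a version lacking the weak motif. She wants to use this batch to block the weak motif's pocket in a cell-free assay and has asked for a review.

The purification is appropriate, and she can keep this batch.

Guanidine deserves scrutiny when a natural fragment binds through two separated motifs. The stretch between them may look disordered yet contain local structure that positions both for binding. If that structure fails to return, the strong motif keeps the fragment attached while the weak one largely stops occupying its pocket.

Here the connection is a synthetic glycine and serine linker, which is a truly flexible tether. It keeps the weak motif nearby without holding it in any particular arrangement. Both the tether and the short motifs should tolerate denaturation, so there is no reason to develop a native purification. The remaining work is the ordinary characterization of a competitor.

1. She should finish removing the guanidine, spin out insoluble material and measure the concentration. An intact mass will confirm that neither end has been clipped.

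2. She should prepare a control with an inactivated strong motif by the same route, to accompany her deletion control.

3. She should obtain overall dissociation constants for all three constructs at equilibrium, without washes, which exaggerate differences in dissociation rate.

4. She should measure the Kd of a fluorescent probe specific for the target pocket, using her current adaptor batch, and then titrate each construct against fixed probe and adaptor while reading polarization.

5. She should fit the competition constant, Kc. With total adaptor P, probe L and competitor C, and bound probe B, free adaptor is R = Kd × B/(L − B). Bound competitor is X = P − B − R, and Kc = R × (C − X)/X.

She can then choose a working concentration from Kc and the amounts of adaptor and competing ligand in her assay. If blocking is disappointing, linker length and motif choice are the things to revisit.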